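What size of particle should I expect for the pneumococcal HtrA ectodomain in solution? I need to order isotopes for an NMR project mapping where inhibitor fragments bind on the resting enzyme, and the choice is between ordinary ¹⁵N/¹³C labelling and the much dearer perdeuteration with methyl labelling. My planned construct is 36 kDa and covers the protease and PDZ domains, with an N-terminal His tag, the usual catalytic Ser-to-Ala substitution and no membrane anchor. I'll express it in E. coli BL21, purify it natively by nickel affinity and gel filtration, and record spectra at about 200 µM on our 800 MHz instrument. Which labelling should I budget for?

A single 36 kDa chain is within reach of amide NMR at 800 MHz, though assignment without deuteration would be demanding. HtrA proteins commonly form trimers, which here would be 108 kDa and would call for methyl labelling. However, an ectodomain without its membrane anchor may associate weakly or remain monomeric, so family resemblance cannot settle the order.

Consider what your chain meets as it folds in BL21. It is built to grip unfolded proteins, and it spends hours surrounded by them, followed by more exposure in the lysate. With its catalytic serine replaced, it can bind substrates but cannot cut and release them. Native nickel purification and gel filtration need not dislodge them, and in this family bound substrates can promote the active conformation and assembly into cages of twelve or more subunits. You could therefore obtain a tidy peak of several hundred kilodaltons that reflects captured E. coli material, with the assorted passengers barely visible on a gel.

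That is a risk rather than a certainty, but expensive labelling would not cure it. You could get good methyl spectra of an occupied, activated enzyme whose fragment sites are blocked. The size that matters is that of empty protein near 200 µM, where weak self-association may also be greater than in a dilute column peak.

Which protein would give that size? Stripping the mutant could remove passengers, but it would leave the substitution, and I would still be assuming that this has no effect of its own. Only the enzyme with its serine restored tests both possibilities.

Neither its size nor its stability can be predicted from the construct. Going by experimental results on only a few proteins, Gram-positive HtrA ectodomains can be purified active and monomeric, and a weakly active one can survive NMR. The Ser-to-Ala version can instead purify mostly as a hexamer, which here would be about 216 kDa. Evidence for that switch is thin, and whether cargo or the substitution itself causes it is unresolved.

Budget provisionally for a 36 kDa wild-type monomer with ordinary ¹⁵N/¹³C labelling. Before ordering, make one unlabelled wild-type batch and measure its mass by gel filtration with light scattering, loading enough to approach 200 µM. Check by SDS-PAGE that it stays full length for the duration of an NMR run. If it is intact and monomeric, buy the ordinary labels and map the fragments on that protein.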